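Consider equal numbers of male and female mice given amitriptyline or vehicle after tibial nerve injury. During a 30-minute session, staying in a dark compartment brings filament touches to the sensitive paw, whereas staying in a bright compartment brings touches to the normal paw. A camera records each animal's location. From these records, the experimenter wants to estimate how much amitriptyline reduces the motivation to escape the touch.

A mouse's percent time in light reflects its starting preference, B, plus a change that develops with experience, A(t). Apart from noise, L(t) = B + A(t).

A session average mixes both terms, so a mouse that starts low and climbs can match one that starts higher and learns nothing. Subtraction removes B. Therefore, calculate L in six five-minute bins, plot each mouse by sex and treatment, and define its shift as S = L(6) − L(1). Keep the bins separate, since cumulative values reuse earlier observations.

Suppose avoidance gives vehicle mice a mean shift V, and the drug removes a fraction f. The expected treatment difference is (1 − f)V − V = −fV. When V is zero, that difference is zero for every f, so the data cannot reveal efficacy.

Now let V depend on sex. The pooled difference is −f(Vmale + Vfemale)/2. If only males learn, it is half the male effect, even though f is identical in both sexes. This failure can occur in females, although the evidence is sparse and the cause unknown.

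It follows that V must be established within each sex. Check that vehicle mice prefer darkness overall and move progressively toward light, using mean S, its confidence interval and the count of rising individuals. Also fit a repeated-measures mixed model of treatment, sex, bin and their interactions. A sex-by-bin interaction warns against pooling, but its absence cannot replace the control check.

For a failing sex, present the data as inconclusive about amitriptyline. For a passing sex, estimate the drug-minus-vehicle difference in S with a confidence interval. Pool only if both pass and behave similarly. Because S carries noise from two bins, choose group sizes from pilot variability.

Finally, sedation or sensory analgesia can also shrink S. Examine crossings, which may themselves track light time, and measure withdrawal thresholds before interpreting the reduction.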